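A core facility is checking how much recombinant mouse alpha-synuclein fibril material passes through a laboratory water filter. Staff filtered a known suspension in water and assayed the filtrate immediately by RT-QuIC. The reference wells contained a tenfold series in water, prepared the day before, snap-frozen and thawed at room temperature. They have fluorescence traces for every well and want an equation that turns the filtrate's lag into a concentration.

A lag arises because seeds must recruit monomer and multiply until thioflavin T fluorescence becomes detectable. If early growth is roughly exponential, every tenfold dilution adds a similar delay, so over the straight part of the plot:

t = a − b × log10(C).

Here C counts mass, whereas growth depends on active ends. The equation transfers between tubes only if equal masses seed equally well.

Freezing fibrils already diluted in water can break that condition. One cycle can shorten lags markedly, and five shorten them further. Fragmentation is a plausible but unproven explanation. Call the time gained s(C). Because it is largest at low concentrations, thawed standards follow a flatter line:

a′ − b′ × log10(C) = a − b × log10(C) − s(C).

The unfrozen filtrate gains nothing, so its lag is:

t = a′ − b′ × log10(C) + s(C).

Reading that lag from the thawed standards sets t = a′ − b′ × log10(apparent C). Equating the two expressions gives:

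apparent C/true C = 10^(−s(C)/b′).

A gain of half the slope would make the filtrate read about threefold low, flattering the filter. Since s varies with C, no constant offset repairs this.

The remedy is to make s zero. Repeat the filtration with standards freshly diluted from single-use concentrate, score lags blind as the last reading before fluorescence leaves baseline, fit a and b, and calculate C = 10^((a − t)/b).

The evidence for s comes from one laboratory and may not cover mouse fibrils. To measure it, run complete series given zero, one and five cycles together, with replicates and unseeded wells, on three independent occasions. Compare slopes as well as lags.

In cerebrospinal fluid, s appears close to zero, but the fluid adds a shift of its own, whose sign differs between laboratories and whose size differs between donors. Such samples need standards in seed-negative fluid and equal spikes into several donors' fluid beside water. Even then, quantities across donors remain approximate.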